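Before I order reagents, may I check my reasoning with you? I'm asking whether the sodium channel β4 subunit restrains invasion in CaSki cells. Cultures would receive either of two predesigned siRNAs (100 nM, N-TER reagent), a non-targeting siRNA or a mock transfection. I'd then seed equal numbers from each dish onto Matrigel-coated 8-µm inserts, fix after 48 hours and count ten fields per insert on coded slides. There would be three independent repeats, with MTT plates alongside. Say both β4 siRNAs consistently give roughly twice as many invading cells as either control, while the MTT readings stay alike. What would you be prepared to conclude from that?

The first thing I notice is that this is a transient transfection, so the siRNA may reach only some of the cells, and each insert would then carry a mixture of depleted and normal ones. Could that mislead you? Cells that took up nothing should invade much as the controls do, which pulls the average towards no difference. As a rough illustration, if only half the cells were depleted, they would need to invade about three times as well as normal to double the total. Patchy delivery would make a negative result hard to interpret, but it wouldn't create the increase you describe. If anything, you would be underestimating the effect per depleted cell.

So I'd look at how well the rest holds together. Two different sequences giving the same result make an off-target effect unlikely. The non-targeting and mock controls cover exposure to siRNA and to N-TER itself. Equal seeding and similar MTT readings argue against there simply being twice as many viable cells available to cross, and coded slides keep your expectations out of the counts. The three independent repeats are your sample size, with the ten fields pooled for each insert.

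I'd be prepared to conclude that β4 restrains the invasion of CaSki cells through Matrigel, and that reducing it roughly doubles invasion under these conditions without a detectable change in viable cell mass. You would report the extent of knockdown alongside that in the usual way, by qPCR or immunoblot on cells left over from seeding. The result wouldn't tell you whether β4 acts through sodium current or through its adhesion role, but your question doesn't depend on that.

Your reasoning is sound, and I'd go ahead and order.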